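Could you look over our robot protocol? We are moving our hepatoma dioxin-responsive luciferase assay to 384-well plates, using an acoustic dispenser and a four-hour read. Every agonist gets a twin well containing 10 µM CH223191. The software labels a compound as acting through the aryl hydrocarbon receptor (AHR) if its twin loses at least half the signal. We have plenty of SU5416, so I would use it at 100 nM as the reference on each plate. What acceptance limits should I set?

Change the reference first, or good plates will probably fail. CH223191 is ligand-selective and does little against SU5416 in short hepatoma assays. SU5416 is also potent enough that 100 nM may saturate AHR. Despite the hundredfold excess, expect its twin to read near the agonist-only well.

1. Use 1 nM TCDD as the blockade reference, and set limits from your own pilot plates.

2. Have the dispenser build a grid for each agonist, crossing antagonist doses from zero to 10 µM with agonist doses that extend below the EC50. Include vehicle and antagonist-only wells.

3. Compute retention as (combination − antagonist alone) / (agonist alone − vehicle). Inhibition only at low agonist doses suggests competition. Little inhibition anywhere, while TCDD is blocked, suggests selectivity.

4. Make the software label resistant hits "unresolved". Retest them in AHR-deficient and receptor-restored cells, then confirm in cells lacking the partner protein ARNT. SU5416 requires both proteins, so your present rule would probably misclassify it.

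Evidence for this resistance is thin and labs differ, so let your pilot grid check it.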